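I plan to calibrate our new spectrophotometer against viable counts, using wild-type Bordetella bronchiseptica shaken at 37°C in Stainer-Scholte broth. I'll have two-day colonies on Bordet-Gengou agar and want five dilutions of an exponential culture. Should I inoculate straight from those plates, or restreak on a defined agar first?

A jump between media is worth thinking about, because cells can bring the effects of one into the next. A cancer line kept in low serum, for instance, can later fail to form colonies even with serum restored.

To spoil your culture, though, that history would have to leave your particular strain unable to start growing. This happens, for unknown reasons, in the B. bronchiseptica mutant left with only the Cta1 oxidase. It fails in your broth when picked from Bordet-Gengou, but grows well after Stainer-Scholte agar.

You have wild type, for which direct transfer is the established, working route. Restreaking would just cost days. Pick a typical hemolytic colony into broth, grow it to exponential phase, and make your dilutions.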